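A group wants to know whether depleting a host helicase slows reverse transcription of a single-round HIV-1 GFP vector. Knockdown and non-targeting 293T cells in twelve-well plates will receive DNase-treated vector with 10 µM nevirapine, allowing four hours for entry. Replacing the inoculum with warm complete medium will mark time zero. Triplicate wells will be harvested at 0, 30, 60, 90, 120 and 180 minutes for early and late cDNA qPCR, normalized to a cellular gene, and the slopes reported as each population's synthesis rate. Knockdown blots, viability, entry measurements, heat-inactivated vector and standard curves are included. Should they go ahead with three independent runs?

For these slopes to represent synthesis rates, reverse transcription must be held near its start for four hours and then resume promptly. The listed controls address other problems: DNase and heat-inactivated vector cover plasmid carryover, entry measurements cover unequal delivery, and viability and normalization cover cell loss. None establishes what time zero means.

Does replacing the medium release the block? Nevirapine binds reversibly, but no washes are described. If 20 to 50 microliters remain beneath a fresh milliliter, the concentration is still roughly 200 to 500 nM, enough for substantial inhibition, before counting drug leaving the cells. A three-hour slope could then reflect residual inhibition and recovery as much as helicase activity. Treating both populations identically would not rescue this, since a shared drug-limited step could conceal a real difference.

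Would thorough washing be enough? It would help release, but the block itself is also doubtful. Nevirapine slows polymerization without terminating chains, so it suppresses long products much more effectively than short ones. Early cDNA may accumulate during the four hours even while late cDNA stays at background. The early curve could be partly over before sampling begins, and late products would arise from templates with different head starts.

There is a biological risk as well. If the helicase helps remodel the incoming complex or prepare the template, four hours of arrest could let depleted cells catch up. Even a perfect block and washout could therefore erase the delay being sought. Three independent runs would simply reproduce that blind spot.

Is the drug needed? Binding vector in the cold, removing unbound particles and warming gives less abrupt synchronization, but leaves the polymerase uninhibited. The existing entry measurements can help distinguish delayed entry from delayed synthesis.

They should replace the nevirapine hold with cold binding and a warm start before doing the three runs, sampling from zero through about twelve hours to capture both products. They should report onset and accumulation of cDNA, since population slopes combine initiation, elongation and degradation and cannot isolate polymerase speed.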